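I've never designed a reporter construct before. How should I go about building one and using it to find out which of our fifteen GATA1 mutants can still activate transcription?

I'd use a dual-luciferase assay in HEK293T cells, which transfect easily and have essentially no GATA1 of their own. Check Addgene or ask a GATA1 lab first, since a published reporter saves you both cloning and validation.

To build one, start with a firefly vector carrying a minimal promoter, such as pGL4.23. Insert three to six copies of a published GATA site from an erythroid gene upstream of the promoter, keeping its natural flanking bases and spacing the sites about 10 to 20 bases apart. Annealed oligos with restriction overhangs are the easiest route. Make a matching version with the GATA cores mutated, and sequence both.

Put wild type and all fifteen mutants in the same tagged expression vector. Per 96-well, seed about 15,000 cells and transfect the next day with 50 ng reporter, 5 ng Renilla control and GATA1 plasmid, topped up to 100 ng with empty vector. Pilot wild type at 1 to 40 ng and choose a dose below the plateau, because excess protein hides partial defects. Read in white plates after 24 to 48 hours. You want at least fivefold induction that disappears with the mutated sites.

Then test the mutants in triplicate on three separate days, with wild type, empty vector and a C-terminal zinc finger mutant that can't bind DNA on each plate. Divide firefly by Renilla and scale empty vector to 0% and wild type to 100%. Watch the raw Renilla too, as GATA factors can affect control plasmids and distort the ratio. Check inactive mutants by western blot and immunofluorescence to separate failed activation from missing or mislocalised protein.

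If induction is weak, try a natural target promoter such as ALAS2 or ITGA2B. Run any activation domain mutants on one too before calling them inactive, since a weakened domain can fail on isolated sites yet work in a native promoter. Whether that happens with GATA1 is uncertain. A simple reporter can also miss N-terminal zinc finger defects, particularly loss of FOG1 binding. For those mutants, any whose reporter results disagree, or any disease variant that looks normal, express them in GATA1-null G1E cells and measure Hbb-b1, Alas2 and Slc4a1 by qPCR.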